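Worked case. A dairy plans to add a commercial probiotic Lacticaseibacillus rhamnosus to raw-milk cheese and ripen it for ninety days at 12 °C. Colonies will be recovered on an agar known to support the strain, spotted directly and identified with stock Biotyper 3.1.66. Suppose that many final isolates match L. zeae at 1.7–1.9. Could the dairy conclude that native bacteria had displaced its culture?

An unsuitable medium can mimic die-off, but this agar is known to grow the strain.

The inference depends instead on a low-confidence match distinguishing two similar organisms, either of which could be present. Such a match may give one the other's name, probably when the sample is imperfect or its strain is missing from the references.

If the added culture is being called L. zeae, its survival will be underestimated and a useful strain may be abandoned. Among directly spotted supplement isolates on this library, L. zeae at 1.7–2.0 most likely is L. rhamnosus, although the latter has thirteen reference spectra. That rule has a narrow evidence base, and raw milk can harbour true L. zeae, so here it only chooses the first test.

The dairy should run L. rhamnosus PCR with primers known to exclude L. zeae and L. casei, including both, plus L. paracasei, as negative controls and its own culture as the positive. Amplifiable negatives need L. casei and L. paracasei assays, then housekeeping gene sequencing. Independently confirmed positives count as L. rhamnosus, with strain typing to establish whether they are the added culture.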